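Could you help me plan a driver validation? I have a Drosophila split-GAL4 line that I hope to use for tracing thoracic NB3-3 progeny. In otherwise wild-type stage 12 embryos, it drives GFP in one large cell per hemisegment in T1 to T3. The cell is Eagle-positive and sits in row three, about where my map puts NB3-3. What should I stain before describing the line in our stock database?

Stain for Msh, because your description fits two cells. Thoracic hemisegments have five Eagle-positive neuroblasts at this stage, against four abdominally if you include the NB6-4 glioblast. The additional one, provisionally NB3-4, sits just where you would expect NB3-3.

Image GFP, Eagle, Msh and Engrailed together, adding Deadpan if you can to exclude progeny. Disregard the posterior Engrailed-positive pair, NB6-4 and NB7-3. Of the three cells left, NB3-3 alone lacks Msh. NB3-4 lies immediately medial to it, and NB2-4 lies anterolateral.

Assign these identities with the GFP channel hidden, then reveal it. GFP in the Msh-negative cell supports an NB3-3 driver, which you can confirm with Ems antibody. GFP in its medial neighbour points to NB3-4, which should express Eyeless. As a control, check that the same embryo's abdomen lacks that medial Eagle-positive, Msh-positive neuroblast.

Support for the fifth cell is still thin, so score by hand how often you can resolve all five. Enter the markers in the database too, since maps differ in what they call NB3-4.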